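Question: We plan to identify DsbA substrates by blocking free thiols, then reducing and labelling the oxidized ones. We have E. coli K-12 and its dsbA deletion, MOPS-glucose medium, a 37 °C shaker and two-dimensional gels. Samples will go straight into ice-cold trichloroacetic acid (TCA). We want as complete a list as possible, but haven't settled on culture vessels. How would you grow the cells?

Best answer: People usually fear oxidation during harvest, but your immediate acid quench covers that. Think instead about scoring a knockout by its accumulated product. Whenever something else can make that product, the missing component looks minor. Arabidopsis mutants with poor RNA movement between cells still develop the bleaching that reports it, probably because sap and other channels deliver the RNA anyway.

Your alternative supplier is probably air. In aerated cultures, some substrates get their disulfides without DsbA. OmpA's half-time is about five minutes, so with hourly doubling you would predict only about 8% reduced protein in the mutant. Identically shaken flasks can therefore leave real substrates off your list.

Grow both strains in 15 mL screw-cap tubes, filled completely and sealed, plus an aerated pair. Inoculate thinly (OD600 0.01–0.02 is a reasonable guess) and track growth in spare tubes. At 0.4, or sooner if growth is levelling off, open and immediately add 1.8 mL to 200 µL of 100% TCA. Within each oxygen condition, look for label-to-protein ratios reproducibly at least 1.5-fold higher in wild type.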